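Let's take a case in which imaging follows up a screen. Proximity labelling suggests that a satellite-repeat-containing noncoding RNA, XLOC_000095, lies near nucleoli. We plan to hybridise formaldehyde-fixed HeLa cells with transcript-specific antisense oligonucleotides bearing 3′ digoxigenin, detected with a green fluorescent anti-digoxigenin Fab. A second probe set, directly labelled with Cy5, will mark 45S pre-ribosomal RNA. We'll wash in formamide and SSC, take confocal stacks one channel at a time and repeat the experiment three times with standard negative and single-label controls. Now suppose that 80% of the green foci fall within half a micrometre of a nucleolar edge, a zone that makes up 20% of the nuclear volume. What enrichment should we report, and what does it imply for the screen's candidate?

Oligonucleotide RNA FISH was developed largely on messenger RNAs in fixed cultured cells. It relies on a distinctive target sequence, access for the reagents and little sequence-independent binding. HeLa cells suit it well, but a repeat-containing RNA beside a dense nuclear body warrants checking those assumptions.

Sequence specificity matters because satellite-rich chromatin often borders nucleoli, so probes against the repeat itself could report related transcripts or their DNA. Here, however, the probes are transcript-specific, and no DNA denaturation step is described. With formamide washes, cross-hybridisation is unlikely to supply the bulk of the foci.

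The staining procedure could also create a nucleolar rim, if oligonucleotides or Fab stuck there regardless of sequence. To turn a uniformly distributed RNA into an 80% result, such artefacts would have to make up three quarters of all foci, even if every one fell within the zone. Background that abundant would be obvious in the negative controls. Sequential imaging and single-label controls likewise cover leakage from the bright, spectrally distant Cy5 signal.

Finally, restricted access could hide molecules deep inside nucleoli. A Fab is relatively small, though, and missing some internal signal would not undermine the conclusion that the RNA is associated with nucleoli.

The enrichment to report is therefore 0.80 divided by 0.20, or fourfold over a uniform nuclear distribution, with both percentages and the half-micrometre definition stated. With the controls clean as expected, this independently supports the screen's identification of XLOC_000095 as a nucleolus-proximal RNA. It establishes proximity at confocal resolution, without demonstrating direct binding to 45S pre-rRNA or a nucleolar function.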